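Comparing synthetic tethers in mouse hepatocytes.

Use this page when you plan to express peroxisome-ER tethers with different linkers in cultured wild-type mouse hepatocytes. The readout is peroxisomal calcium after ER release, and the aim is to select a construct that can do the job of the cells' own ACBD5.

1. Image every variant against a peroxisome marker, with the sensor co-expressed, at similar tether brightness. In human HeLa cells, linkers can alter targeting and organelle position. That qualitative evidence makes this a risk to check in hepatocytes.
2. If localization differs, try matching cells on peroxisomal tether signal and position, since either could masquerade as spacing.
3. Test each variant and a non-bridging control with and without ACBD5 depletion, because enhancement in HeLa cells can occur without detectable rescue.
4. Test the tether-by-depletion interaction across independent transfections, and select only a construct that rescues.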